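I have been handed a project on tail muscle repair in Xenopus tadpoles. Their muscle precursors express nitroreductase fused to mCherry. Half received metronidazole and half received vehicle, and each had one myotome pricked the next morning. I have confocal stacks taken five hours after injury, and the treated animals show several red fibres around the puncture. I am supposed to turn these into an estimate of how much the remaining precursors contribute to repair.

I cannot equate red with fusion. In larval zebrafish, injured fibres can briefly turn red, probably by taking up mCherry from ablated cells. That needs checking in tadpoles, and my stacks demonstrate neither survival nor repair. I will image the same myotomes before wounding, hours afterwards and daily for three days, including vehicle and unwounded controls. I will exclude and report fibres that were already red, and those that redden within hours, only at ablated wounds, then fade. Only lasting new label, on the schedule seen in vehicle animals, will count.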